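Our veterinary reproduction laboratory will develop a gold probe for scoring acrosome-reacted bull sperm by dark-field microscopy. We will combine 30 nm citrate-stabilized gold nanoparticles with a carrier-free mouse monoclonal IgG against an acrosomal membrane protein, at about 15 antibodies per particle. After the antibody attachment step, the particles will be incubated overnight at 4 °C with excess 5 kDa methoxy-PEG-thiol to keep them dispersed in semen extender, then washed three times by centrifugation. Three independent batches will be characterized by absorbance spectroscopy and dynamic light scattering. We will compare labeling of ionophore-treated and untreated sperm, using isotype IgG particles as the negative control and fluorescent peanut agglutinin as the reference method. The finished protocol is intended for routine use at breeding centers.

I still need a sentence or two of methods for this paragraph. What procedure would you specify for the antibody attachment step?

The attachment method has to withstand the step that follows it, an overnight incubation with excess PEG-thiol. The customary procedure is to adsorb IgG passively onto citrate gold at a pH slightly above its isoelectric point. That holds the protein through many individually weak contacts, while thiols bind the same surface strongly. At about 15 antibodies per particle, there should be exposed gold on which PEG can assemble, and I would expect it to displace some of the antibody overnight, although results on such displacement differ between laboratories. The released IgG would then be discarded with the wash supernatants, and molecules left lying flat could be partly screened by the 5 kDa chains.

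The proposed characterization would probably miss this loss. Particles coated mainly in PEG would still show a narrow plasmon peak, an increased hydrodynamic diameter and good stability in extender. The isotype control would look clean as well. Comparison with peanut agglutinin could reveal weak labeling, but would not explain it. I cannot predict how much antibody would be lost, but variable loss is a serious risk for a routine protocol.

Other concerns are smaller. The antibody is carrier-free, so albumin will not compete for the gold or a coupling reagent, and three washes should remove free IgG that might block the antigen. Modifying lysines can impair binding, but is usually tolerated at a few linkers per molecule. I am therefore fairly confident that anchoring the antibody through sulfur, on a spacer as long as the surrounding PEG, is the better choice.

I would write: “Antibody and isotype IgG will each be reacted with a fivefold to tenfold molar excess of 5 kDa orthopyridyl disulfide PEG succinimidyl valerate in 100 mM sodium bicarbonate, pH 8.5, overnight at 4 °C, then freed of unreacted linker and exchanged into 2 mM borate, pH 8.5, by 50 kDa ultrafiltration. The modified IgG will be mixed with the gold at about 15 molecules per particle for two hours at room temperature before methoxy-PEG-thiol is added, and retention will be estimated for each batch by ELISA of the wash supernatants against modified IgG standards.”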